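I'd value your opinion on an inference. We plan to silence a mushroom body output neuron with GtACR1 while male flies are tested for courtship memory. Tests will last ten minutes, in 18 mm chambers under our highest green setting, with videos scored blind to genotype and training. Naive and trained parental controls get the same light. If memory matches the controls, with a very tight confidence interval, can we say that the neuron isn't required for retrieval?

Courtship scoring invites worries about observer bias, but your blinding deals with those. My hesitation is that you would be drawing a general conclusion from one end of an adjustable treatment.

That works only if anything a gentle treatment does, a strong one does at least as well. Neural circuits can break this rule. Membrane properties, feedback and responses to the stimulus itself are all candidate explanations, and none is established.

Your highest green setting is that end point. With some mushroom body outputs, a learning phenotype evident under weak illumination is undetectable under the strongest. The evidence is narrow, and I can't say whether courtship memory behaves likewise. If it does, you would exclude a real part of the retrieval pathway, and the tight interval would make the error persuasive.

You could write, "No effect was detected at this irradiance, and a contribution remains possible." To go further, add 1, 5 and 20 percent of that setting, with naive and trained males of every genotype at each. Estimate the memory difference at each dose, correct for multiple comparisons, and test whether it varies with dose. A dim-light deficit that repeats in fresh males would support a contribution under those conditions. Save "not required" for negligible effects across the whole series, with inhibition confirmed by recording.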